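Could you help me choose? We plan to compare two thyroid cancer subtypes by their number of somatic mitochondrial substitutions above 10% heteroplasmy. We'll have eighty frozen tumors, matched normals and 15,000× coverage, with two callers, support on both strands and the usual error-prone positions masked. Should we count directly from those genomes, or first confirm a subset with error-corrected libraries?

You're collecting rare mismatches from many normal positions, a setting in which occasional errors can swell a total. For that to happen, though, the errors must be strong enough to meet the counting rule. In tumor mitochondrial DNA, the troublesome ones sit at about 1–5%, where they can survive filters like yours and produce an excess of T>G. That is why 5% is the default unless the spectrum supports less.

Your question concerns only variants above 10%, comfortably within the range where this workflow is dependable. Count directly from the genomes, without extra libraries, and report each subtype's result as its burden above 10%.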